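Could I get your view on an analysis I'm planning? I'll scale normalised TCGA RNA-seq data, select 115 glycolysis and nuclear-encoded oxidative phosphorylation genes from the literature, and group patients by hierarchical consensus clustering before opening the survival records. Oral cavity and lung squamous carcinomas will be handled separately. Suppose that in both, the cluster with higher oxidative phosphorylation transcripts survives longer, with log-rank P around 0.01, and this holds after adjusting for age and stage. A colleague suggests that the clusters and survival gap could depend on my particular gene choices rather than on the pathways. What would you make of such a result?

Gene choice would explain the result if a few unrepresentative genes drove the clustering, or if the list had been tuned against survival. Fixing the clusters before opening the records excludes the latter. The former is unlikely because scaling prevents abundant transcripts from dominating, and nuclear oxidative phosphorylation genes are strongly co-expressed. Another sensible list should recover much the same axis, moving mainly borderline patients. Repeating the analysis with an independently curated set would answer the colleague cheaply.

Tissue composition also deserves thought. Oral specimens can contain skeletal muscle, which is rich in respiratory transcripts and could produce a high-expression cluster. Lung tumours ordinarily lack that muscle, however, so it cannot readily explain the same survival association at both sites.

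The result would therefore be credible evidence that higher oxidative phosphorylation transcript levels in bulk tumour are associated with longer survival in both cancers, independently of age and stage. Agreement in two separate cohorts, each at P around 0.01, is unlikely to be an accident of the list. It should be reported with hazard ratios as a prognostic association, without implying that respiratory flux was measured or that respiration causes the better outcome.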